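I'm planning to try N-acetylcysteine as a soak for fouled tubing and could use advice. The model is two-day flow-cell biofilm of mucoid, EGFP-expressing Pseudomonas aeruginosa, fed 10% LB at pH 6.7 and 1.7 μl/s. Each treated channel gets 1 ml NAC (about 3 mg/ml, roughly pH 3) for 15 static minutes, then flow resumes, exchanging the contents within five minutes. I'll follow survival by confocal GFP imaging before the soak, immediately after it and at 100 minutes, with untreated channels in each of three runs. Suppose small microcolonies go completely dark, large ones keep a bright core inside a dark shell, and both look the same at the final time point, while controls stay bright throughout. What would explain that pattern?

The first thing to separate is loss of fluorescence from loss of viability. At pH 3, over half of NAC has an uncharged carboxyl group, so it can carry acid into cells, and EGFP dims sharply below about pH 6. Darkness immediately after the soak could therefore just be quenching in living bacteria.

Your final image largely deals with that. By then the cells have had roughly 80 minutes in medium at pH 6.7. Small solutes cross microcolonies in seconds to minutes, and cells that had merely been acidified should restore their pH and regain at least some signal, with time to begin making new GFP as well. Small colonies and outer shells are washed first, so they should recover first. For quenching alone to explain the result, the best-rinsed cells would have to stay acidic for over an hour beside bright cores. That is unlikely unless they are badly damaged. The bright controls also argue against bleaching.

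The geometry fits a treatment that weakens as it moves inward. Your NAC is about 18 mM, and cells and alginate in a large colony buffer the incoming acid. As local pH rises above NAC's pKa of about 3.2, it becomes mostly the poorly permeant anion. A short static soak can thus overwhelm small colonies and outer layers while sparing deeper cells.

The likeliest explanation is that the soak killed the small microcolonies and the shells of the large ones, while protected cores survived and could reseed the tubing. Some dark cells may be severely injured rather than dead, so use viable counts if you need a log kill. I would next try a longer or replenished soak and follow overnight regrowth, including a pH-matched acid channel if you want to know how much of the killing is specific to NAC.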